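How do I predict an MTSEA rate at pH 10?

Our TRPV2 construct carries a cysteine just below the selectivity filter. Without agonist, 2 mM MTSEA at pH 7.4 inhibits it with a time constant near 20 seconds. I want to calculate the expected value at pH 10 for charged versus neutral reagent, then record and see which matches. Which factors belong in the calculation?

Most people would multiply the rate by the change in active reagent, and perhaps again by the increase in thiolate. Both operations assume that the chemical reaction sets the pace. At 2 mM, however, reagent may bind and then wait for the protein to expose the cysteine. Dilution then matters less than expected, and faster chemistry buys little.

Use τ ≈ τmin(1 + K/C), where C is active concentration, τmin is the limiting time constant and K is the concentration at half-maximal rate. If C starts near ten times K, a tenfold drop only roughly doubles τ. Your single measurement cannot determine both parameters, so do the following.

1. Record with 2 and 0.1 mM at each pH. Diluting at fixed pH is what separates saturation from altered chemistry.
2. Check the pH after adding reagent. The charged share is 1/(1 + 10^(pH − 8.5)), which falls about tenfold by 9.5 and thirtyfold by 10.0. The rest is neutral.
3. For a tenfold drop, tentatively plan on τ near 40 seconds and 160 to 200 seconds of exposure. Allow more at a true pH of 10.0 and in dilute solutions, continuing to a plateau.
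4. Track rundown with alternating reagent-free sweeps, wash before measuring inhibition, and scavenge permeating reagent with internal cysteine.
5. Graph τ against 1/C for each form with an unconstrained intercept. That intercept estimates τmin, and slope/intercept estimates K.
6. Choose the form for which all conditions share one ascending line. Inspect their ranking too, because the lowest concentration has heavy leverage.

If the line passes essentially through zero, proportional scaling is fine. If neither form works, consider thiol ionization, reagent breakdown and pH-sensitive gating. Before adding an agonist comparison, dilute until both rates respond, verify that their ratio holds, and compare it with the open probability change.

This behavior has been characterized only narrowly and its mechanism is unproven, so rely on your own fitted values.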